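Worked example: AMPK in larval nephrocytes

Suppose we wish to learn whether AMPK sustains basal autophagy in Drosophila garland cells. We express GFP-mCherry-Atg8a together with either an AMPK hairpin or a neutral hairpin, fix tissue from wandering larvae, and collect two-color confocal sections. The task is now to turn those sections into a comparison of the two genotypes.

The cell type decides the analysis. Garland nephrocytes seem to destroy this reporter too rapidly to yield large autophagosomes or trustworthy mCherry fluorescence, so puncta counts can invert the answer. Instead, measure mean background-subtracted GFP over entire cells, average per larva, and divide by the control larvae's mean. **Dimmer cells indicate more autophagy.** Driver, temperature, UAS dosage and imaging settings must match. Because support is thin and differs between laboratories, first verify that Tor RNAi lowers the signal and Atg5 RNAi raises it.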